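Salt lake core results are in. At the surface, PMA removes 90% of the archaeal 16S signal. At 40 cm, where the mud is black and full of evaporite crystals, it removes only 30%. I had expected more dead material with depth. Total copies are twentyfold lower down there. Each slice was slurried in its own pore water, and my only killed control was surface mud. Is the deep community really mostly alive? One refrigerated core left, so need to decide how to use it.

You can't conclude that yet. My best bet is that PMA is underperforming at depth, because black mud blocks the light and binds dye, while brine weakens PMA and crystals protect DNA. Your surface control doesn't test that matrix. The result could still be real, since relic DNA may have decayed during burial, but even then PMA shows intact membranes rather than life.

Use the last core for matched controls, and do it soon. Slice the surface and 40 cm layers, under nitrogen if possible, and freeze some of each. Prepare untreated slurry, heated slurry (try 85°C for 20 minutes) and slurry spiked with foreign DNA that has its own assay. Run each in triplicate, with and without PMA, at your original concentration and diluted tenfold and a hundredfold, copy numbers permitting. Dilute in clear, sterile brine matched to the pore water, because simply lowering salinity can lyse haloarchaea. Illuminate thin layers with frequent mixing.

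That leaves the salt problem, so resuspend a parallel set in 2 M NaCl, 25 mM KCl and 15% sucrose for osmotic support. Add 5 mM EDTA ten minutes before PMA to loosen the S-layer, which can hinder dye entry into dead cells. Amplify about 580 bp throughout, since longer targets are more easily blocked. This works for Halobacterium but may damage other archaea, so check by microscopy that intact cell counts hold.

If the deep controls lose about 99% of their signal while untreated mud still loses only 30%, the mostly intact interpretation holds up. If removal rises with dilution, the mud was interfering. Check a diluted DNA extract too, as inhibition could exaggerate that twentyfold drop.

Should the controls fail throughout, wash out extracellular DNA with brine, quantify wash and pellet separately, and report viability as unresolved.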